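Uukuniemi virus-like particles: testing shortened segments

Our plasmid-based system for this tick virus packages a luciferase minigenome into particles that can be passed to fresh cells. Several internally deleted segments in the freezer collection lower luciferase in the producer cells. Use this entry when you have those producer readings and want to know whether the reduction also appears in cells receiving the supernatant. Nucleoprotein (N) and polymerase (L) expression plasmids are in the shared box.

1. Use a near-natural-length minigenome, and confirm that halving N and L lowers producer signal. Short reporters or surplus machinery may conceal competition.
2. Make untransfected recipients your primary readout. Adding N and L brightens wells but can hide interference, probably by relieving competition.
3. Apply each supernatant to helper-transfected recipients too. The evidence for masking is limited to Tacaribe virus, so check it here.
4. Within each recipient set, divide signal with the deleted segment by signal without it. A ratio below one that approaches one with helpers indicates masking.
5. Verify that untransfected controls clearly exceed background from producers lacking L and fall with supernatant dilution. Otherwise, they cannot report a reduction.
6. If they are too dim, try nanoluciferase. If helpers remain essential, scale them to well area, titrate them, and repeat the dilution check before accepting a negative result, since low doses might also mask inhibition.
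7. Quantify both RNAs in the particles. Reduced delivery and continued competition both lower signal, and separating them requires matched minigenome input.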